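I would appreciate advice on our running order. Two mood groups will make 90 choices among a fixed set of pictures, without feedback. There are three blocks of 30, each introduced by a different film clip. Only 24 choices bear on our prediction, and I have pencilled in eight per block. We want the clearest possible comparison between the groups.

Move all 24 prediction trials into the first block, keep only essential fillers beside them, and preregister that block's group difference as your primary test. Later clips can restore reported mood while its influence on choices dwindles. Eight trials per block could therefore sacrifice a third to a half of the effect, requiring roughly two to three times as many participants. Those figures rest on limited evidence, so plot the group difference in choices for each block of a pilot. Mood ratings cannot tell you whether that difference lasts.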